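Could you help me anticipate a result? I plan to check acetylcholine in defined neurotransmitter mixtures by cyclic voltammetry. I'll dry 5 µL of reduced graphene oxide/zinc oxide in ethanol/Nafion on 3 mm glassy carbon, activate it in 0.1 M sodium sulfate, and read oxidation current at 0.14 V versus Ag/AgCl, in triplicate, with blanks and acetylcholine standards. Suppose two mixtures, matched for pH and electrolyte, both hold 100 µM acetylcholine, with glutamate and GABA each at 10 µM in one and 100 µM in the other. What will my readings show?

The two mixtures should give essentially the same current, within your triplicate scatter, and both should match your 100 µM acetylcholine standard.

The tenfold rise in glutamate and GABA would add signal if either oxidised near 0.14 V. However, both are saturated amino acids with no easily oxidised group, such as the catechol in dopamine, and their amines need far higher potentials. Nafion also tends to repel anionic glutamate, while zwitterionic GABA competes poorly with cationic acetylcholine for the film. Matching pH and electrolyte removes their main indirect effects.

Acetylcholine is itself hard to oxidise, so any response above blank depends on your coating, and your standards will establish its size.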